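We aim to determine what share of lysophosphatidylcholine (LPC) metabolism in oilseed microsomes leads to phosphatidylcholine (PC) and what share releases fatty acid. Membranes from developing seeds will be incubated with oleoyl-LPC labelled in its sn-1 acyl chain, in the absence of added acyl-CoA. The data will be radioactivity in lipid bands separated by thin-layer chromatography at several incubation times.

Endogenous LPC will be measured first, and the starting dose will approximately equal it. A conventional excess could understate transacylation: in safflower microsomes, oleoyl-LPC near the native level gives chiefly PC, whereas a large excess can give chiefly free fatty acid. Support for that shift is limited to one oilseed and is thin, so we will test for it in our material.

Our customary dose will be run beside one and ten times the pool, with equal protein and heated-membrane blanks. Only time points with substrate remaining will be analysed.

Diacylglycerol (DAG) will be resolved and counted, because it can carry around a quarter of the product label and is probably formed from new PC. After blank subtraction, we will report both PC/total products and (PC + DAG)/total products, together with the fatty acid share. PC will be assigned to transacylation only if phospholipase A2 shows substantial label at sn-2.

If these shares are stable across doses, the customary dose will be retained. If they vary, the primary result will come from the dose nearest the pool, with the dose dependence reported.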